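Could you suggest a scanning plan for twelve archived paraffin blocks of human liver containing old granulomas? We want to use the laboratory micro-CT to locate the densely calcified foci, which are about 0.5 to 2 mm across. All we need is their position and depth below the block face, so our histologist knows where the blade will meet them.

Scan the blocks as they are. Preparation becomes an issue when you need faint soft-tissue features of liver, such as sinusoids or nuclei. Results for those vary by lab, so you would check an optimized paraffin pilot and consider freeze-drying if it fell short. Your targets are dense mineral, which absorbs X-rays far more strongly than either tissue or wax.

1. Remove any metal, notch one corner of the wax for orientation, and mount the block firmly.
2. Choose a field of view covering the tissue and the cutting face. Pixels of around 20 to 30 µm are ample for foci this large.
3. Run your ordinary acquisition and reconstruction. On the first block, confirm that the wax surface is visible and the deposits appear bright.
4. Threshold the deposits and inspect the outlines on the slices.
5. Record each deposit's position relative to the notch, along with the depths of its top and bottom.

It doesn't matter if the surrounding liver looks featureless. Keep all twelve in paraffin and give your histologist the depth maps.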